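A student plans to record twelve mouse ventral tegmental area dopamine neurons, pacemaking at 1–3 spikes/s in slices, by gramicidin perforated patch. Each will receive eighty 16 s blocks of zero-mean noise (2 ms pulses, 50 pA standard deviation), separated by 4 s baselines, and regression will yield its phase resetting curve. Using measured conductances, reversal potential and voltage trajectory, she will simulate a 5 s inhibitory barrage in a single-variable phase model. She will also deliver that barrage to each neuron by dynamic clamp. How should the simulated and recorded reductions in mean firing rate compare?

Let's put the calibration and the test side by side. We measure the phase resetting curve with fast, zero-mean current while the cell fires near its usual rate, then predict five seconds of one-sided conductance. The neuron and electrode are the same, and the model converts conductance to current using the voltage trajectory and reversal potential. What might fail to carry over?

First, the model forgets everything at each spike. If slower firing let an accumulated adaptation current decay, the real cell would recover some rate and we would overpredict inhibition. To halve the response, that feedback would have to cancel half the input. Here, intervals last about 330 to 1,000 ms, while the main SK afterhyperpolarisation decays over roughly 100 to 200 ms. Most of it is spent within each interval, so it is already built into the measured curve. Slower calcium and sodium handling can leave some memory, but at these low rates we would expect a modest correction.

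Second, we assume the cell stays near its usual voltage trajectory. Strong hyperpolarisation could recruit H current, opposing the slowing, or make more A-type potassium current available, prolonging it. We can't count on those cancelling. However, a GABA-A-like conductance loses its driving force near reversal, typically not far below the pacemaking range, which limits the excursion. The noise has also sampled some of that territory, since 50 pA for 2 ms moves a roughly 50 pF cell by 2 mV, and successive pulses sum. This concern becomes serious mainly if the barrage nearly stops firing.

So, for a barrage that slows the cell while leaving it pacemaking, we expect the simulated and recorded reductions to be similar, within perhaps a quarter of the effect as a rough estimate, with no large overprediction from adaptation. She should use the same reversal potential and baseline rate in both, and can confirm that memory is small by comparing early and late firing during the barrage and looking for a rebound afterwards.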